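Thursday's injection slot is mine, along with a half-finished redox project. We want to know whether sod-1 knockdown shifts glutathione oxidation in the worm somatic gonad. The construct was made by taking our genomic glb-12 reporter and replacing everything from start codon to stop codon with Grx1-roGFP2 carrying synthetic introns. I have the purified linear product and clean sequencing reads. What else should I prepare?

I need three more PCRs. That swap removed glb-12's own introns, without which its flanks won't drive somatic gonad expression, whatever synthetic introns the sensor carries.

Co-injection saves me recloning. I'll purify short genomic products covering the first intron, the second and third together, and the fourth, then add each at 2–6 ng/µL to the marker and 50 ng/µL sensor.

The evidence is only qualitative, so I'll make lines without them too and compare the gonads directly. Only animals clearly fluorescent there will contribute ratios.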